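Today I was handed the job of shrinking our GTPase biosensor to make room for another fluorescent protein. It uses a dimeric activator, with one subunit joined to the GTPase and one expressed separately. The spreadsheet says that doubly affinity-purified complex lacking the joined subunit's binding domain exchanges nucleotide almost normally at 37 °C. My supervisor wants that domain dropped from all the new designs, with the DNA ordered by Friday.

The entire order depends on that rate belonging to an intact complex. The domain might anchor the assembly through the GTPase, even without touching the dimer interface. If so, the separate subunit could escape after purification and form wild-type dimers, possibly propping up exchange while I discard the part we need.

I'll first run the shortened and full complexes through size exclusion with multiangle light scattering, at 37 °C in exchange buffer. A single species of the predicted mass supports the cut. Free dimer or double-sized material means the domain stays for now.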